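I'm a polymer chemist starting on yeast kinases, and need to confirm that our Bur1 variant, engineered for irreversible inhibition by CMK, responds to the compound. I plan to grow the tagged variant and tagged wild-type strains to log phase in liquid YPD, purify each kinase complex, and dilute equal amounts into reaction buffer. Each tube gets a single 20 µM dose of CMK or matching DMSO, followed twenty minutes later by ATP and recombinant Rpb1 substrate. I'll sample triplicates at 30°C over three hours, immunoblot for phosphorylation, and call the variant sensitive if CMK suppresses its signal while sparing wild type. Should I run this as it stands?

The main concern with a single dose is whether it lasts. CMK is a reactive chloromethyl ketone, so rich medium and cells could consume it, and growing yeast could replace inhibited kinase with new protein. Results differ between labs on whether inhibition really fades in liquid culture. Here, however, YPD is used only to grow the cells and is removed during purification. The compound meets a fixed pool of enzyme in buffer, and any molecule modified covalently should stay inactive for the full three hours, even if free CMK subsequently disappears.

What matters, then, is the first twenty minutes. At 20 µM, CMK should be in large excess over a typical purified kinase, and it gets to bind before ATP can compete. Thiols in the buffer could consume some, but a properly positioned cysteine in the binding pocket should react much faster than free thiol does. This seems a small risk under ordinary kinase assay conditions.

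Once ATP is added, phosphate could also reach Rpb1 through a contaminating kinase. That would tend to leave a resistant background rather than create selective inhibition, and the identically purified wild type controls for nonspecific effects of CMK. Recombinant substrate should bring little existing phosphorylation if made in bacteria. The engineered variant may be less active than wild type, but each enzyme is compared with its own DMSO control, so that difference will be visible. Finally, a little surviving enzyme could catch up after the control reaction plateaus, which sampling through the time course should expose.

None of these is likely to defeat the comparison, so the experiment can be run as it stands. Suppression of the variant while wild type is spared, read where the DMSO signal is still rising, would be good evidence that the purified variant is sensitive to CMK.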